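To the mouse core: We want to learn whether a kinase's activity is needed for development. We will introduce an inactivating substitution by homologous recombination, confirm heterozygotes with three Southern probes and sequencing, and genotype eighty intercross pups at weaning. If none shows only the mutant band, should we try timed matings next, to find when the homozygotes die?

Reply: All your checks read one short stretch of DNA, and tests with a common blind spot agree even when wrong. Two different stains of a blood culture can both miss yeasts, possibly because the sampled drops hold none.

Your blind spot is a tandem duplication, longer than the probed fragments, that keeps a normal copy beside the mutant one. Homozygotes would type as heterozygotes, and you could wrongly infer lethality.

Correct bands and a mixed peak don't prove replacement, so measure dosage before collecting embryos. Run digital PCR on the parents against wild-type DNA. Two copies, normal and mutant at 1:1, justify timed matings. Three at 2:1 mean that you should retype the pups by dosage, looking for living homozygotes with four.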